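A cytometrist who finds a dye confined to lung macrophages before and after an allergy experiment will assume that it stayed there throughout. Yet dendritic cells can carry it briefly in between, possibly after eating labelled cells. Observations at the boundaries of an interval cannot exclude a temporary change inside it.

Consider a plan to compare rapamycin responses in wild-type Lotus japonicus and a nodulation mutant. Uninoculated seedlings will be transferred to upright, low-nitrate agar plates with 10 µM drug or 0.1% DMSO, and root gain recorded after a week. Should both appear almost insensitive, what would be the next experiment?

This design has an equally long blind interval, during which recovery could mask a real response. A short spell of inhibition would be overlooked much as the stray dye is. Five normal days would swamp two slow ones, and both genotypes might wrongly be called resistant.

Limited evidence from Arabidopsis shows that this dose can stop inhibiting roots on plates within two days, with precipitation a possible explanation. Check for this in Lotus before raising the concentration. Record tip positions on the plate at transfer and at 24-hour intervals. Express each day's extension as a fraction of the same genotype's solvent extension that day. If those fractions start low and then recover, base the comparison on a single window that precedes recovery.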